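"The chromosomes are whole, so repair is restored" is a tempting verdict on an Arabidopsis mutant early in meiosis. At the second division, however, the same genotype can be full of fragments. Broken pieces were probably held in place by sister chromatids until these parted.

An entomologist can be equally premature in counting malaria cysts in mosquito guts. In the heat, many established infections never arrive in the salivary glands, from which transmission occurs. Both observers score an early stage and draw a conclusion about a later one, so both overestimate success.

Exercise.

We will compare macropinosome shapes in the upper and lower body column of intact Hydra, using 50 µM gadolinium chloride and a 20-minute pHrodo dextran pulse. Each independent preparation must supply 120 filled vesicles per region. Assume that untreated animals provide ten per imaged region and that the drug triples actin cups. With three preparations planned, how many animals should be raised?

Solution. The multiplier belongs to a different stage from the objects being collected. It carries forward only if the fraction surviving the intervening steps stays constant, and a treatment may change that very fraction.

Cups match the early chromosomes and the gut cysts. Filled vesicles match the chromosomes still whole after separation and the infected glands. Applying the multiplier gives four animals per preparation, which would supply only about forty vesicles per region. The resemblance is one of inference: here the cups may stall, or poorly acidified vesicles may escape detection.

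What is known, from limited evidence, is that this treatment markedly increases cups without a detectable increase in filled macropinosomes. Use the control yield. Dividing 120 by ten gives twelve animals per preparation, or 36 in all. Add untreated controls to check the first batch's vesicle yield after washing, and lower later numbers only if a replicated cargo pilot shows a gain.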